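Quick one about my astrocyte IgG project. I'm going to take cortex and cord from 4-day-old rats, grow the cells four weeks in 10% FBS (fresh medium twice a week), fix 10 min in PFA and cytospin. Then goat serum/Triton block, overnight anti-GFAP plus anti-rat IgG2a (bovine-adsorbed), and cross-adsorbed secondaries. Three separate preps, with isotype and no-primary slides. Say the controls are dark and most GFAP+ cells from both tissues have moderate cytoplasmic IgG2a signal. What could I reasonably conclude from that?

Immunoglobulin staining is easiest to interpret in plasma cells, where the antigen is abundant and known to be made locally. Neither property can be assumed in astrocytes, so both the source and the identity of the signal need consideration.

Four-day-old rats carry maternal IgG, which cells could take up during isolation. To explain moderate staining in most cells, however, it would have to survive four weeks of degradation, cell division and about eight medium changes. Even at a rough 90% exchange per feed, free antibody falls about a hundred-million-fold, and internalised antibody is generally degraded or released within days. Carryover is therefore unlikely. Bovine IgG is continually supplied, but fetal serum contains little, and the adsorbed antibody should largely ignore it.

Identity is less secure. Dark isotype and no-primary slides argue against general stickiness, autofluorescence and secondary binding, but cannot test whether this particular antibody recognises another astrocyte protein. Such binding would recur in every preparation, although nothing described specifically points to it.

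The reasonable conclusion is that cultured GFAP-positive cells from both cortex and cord reproducibly contain IgG2a-like immunoreactivity, consistent with their own production and poorly explained by uptake from the pups. Establishing synthesis would take a sequenced, spliced IgG2a heavy-chain transcript and protein confirmation by immunoblot or mass spectrometry. The staining alone does not establish assembled antibody, secretion or expression in vivo.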